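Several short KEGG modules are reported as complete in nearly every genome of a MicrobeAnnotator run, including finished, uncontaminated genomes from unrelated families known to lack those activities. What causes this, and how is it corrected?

The likeliest cause is false hits to KOfam profiles built from too few sequences to have a bit score threshold. MicrobeAnnotator (at least v2.05) accepts any match to these, and one KO can complete a short module.

Compare one genome's KO list with the KEGG definition:

- If required KOs are present, look them up in your KOfam release's ko_list. Remove all thresholdless KOs from every genome, even calls labelled KOfam, and mark dependent modules as unassessed. If you need them, anvi'o's stray-KO option accepts only hits scoring at least as well as the profile's weakest training sequence. An e-value cutoff alone can admit paralogues. For other profiles, keep hits passing KOfam thresholds.
- If they are absent, the definition is outdated or misparsed. Rescore the cleaned lists with anvi-estimate-metabolism or KEGG Mapper Reconstruct.
- If the hits are strong, the module may consist of widespread enzymes, so require a diagnostic gene before claiming the activity.

Then recalculate completeness and rebuild any affected counts and heatmaps.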